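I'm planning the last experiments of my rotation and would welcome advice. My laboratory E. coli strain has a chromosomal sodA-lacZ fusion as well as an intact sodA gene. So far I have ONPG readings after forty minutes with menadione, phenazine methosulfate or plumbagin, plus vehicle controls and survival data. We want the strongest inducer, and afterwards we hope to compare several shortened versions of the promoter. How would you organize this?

Choose the inducer by RNA. Oxidative treatment can inactivate LacZ and may impair translation, so ONPG readings could shortchange each compound differently despite good survival and clean vehicle controls.

Sample three or more independent cultures for both enzyme and quantitative RT-PCR. Measure sodA, lacZ and a reference you have shown to be steady, including reactions without reverse transcriptase. For efficient primers, calculate fold change as 2^(ΔCt vehicle − ΔCt treated), with ΔCt = Ct(target) − Ct(reference). Show enzyme folds alongside, but give mRNA the deciding vote.

Next, establish which treatments spare the reporter, since safe doses are poorly documented. Mix untreated LacZ extract with each compound or vehicle for forty minutes without reductant, and run compound-only blanks. Then expose cells carrying an unregulated fusion and measure activity per lacZ transcript. This second check matters especially here, because your compounds rely on metabolism to keep generating superoxide. If either measure falls beyond replicate scatter, reduce the dose and repeat.

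Finally, compare your shortened promoters by ONPG under one mild treatment that passed both checks.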